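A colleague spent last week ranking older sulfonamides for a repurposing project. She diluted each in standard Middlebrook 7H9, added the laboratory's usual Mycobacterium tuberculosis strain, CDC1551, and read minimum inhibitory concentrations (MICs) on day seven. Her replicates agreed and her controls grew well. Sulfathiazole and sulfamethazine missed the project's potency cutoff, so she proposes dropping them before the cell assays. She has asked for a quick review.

Retest with vitamin B12 before dropping either compound. Bacteria appear to obtain it inside host cells, but her broth contains none. That matters because CDC1551 has faulty MetH and recycles methylfolate through MetE, which B12 switches off. The resulting folate trap, inferred in tuberculosis from other bacteria, can lower sulfonamide MICs tenfold or more. Agreement between replicates cannot reveal this.

She should compare unsupplemented broth, broth with B12, and broth with B12 and 1 mM L-methionine. Light-protected cyanocobalamin at 1 µM is a starting point, to be titrated until MICs stabilize. A MetH-intact reference belongs in all three media. Every combination also needs a drug-free control that grows, because the vitamin itself can stall CDC1551.

For each compound, she should calculate MIC without B12 divided by MIC with B12, expecting a high value only for CDC1551. If the MIC stays low with methionine, starvation alone is an unlikely explanation.

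Promising compounds should proceed to macrophage colony counts with both strains. Success against CDC1551 alone would not justify a claim about tuberculosis generally.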